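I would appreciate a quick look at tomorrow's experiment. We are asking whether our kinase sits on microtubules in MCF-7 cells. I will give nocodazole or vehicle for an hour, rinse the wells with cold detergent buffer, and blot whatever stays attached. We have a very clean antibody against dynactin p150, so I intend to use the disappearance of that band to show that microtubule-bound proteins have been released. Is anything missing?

Use loss of tubulin plus MAP4 or EML4 as your check, because p150 may increase. Nocodazole can raise residual dynein, dynactin, BICD2 and LIS1, apparently by moving them to the nuclear envelope, which survives your rinse. Every band, including your kinase, reports gains on other retained structures minus losses from microtubules. Read a decrease as likely association and an increase as possible relocation that does not exclude binding. Because cell lines may differ, image the kinase and p150 in both treatments, before and after extraction, starting at the nuclear rim.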